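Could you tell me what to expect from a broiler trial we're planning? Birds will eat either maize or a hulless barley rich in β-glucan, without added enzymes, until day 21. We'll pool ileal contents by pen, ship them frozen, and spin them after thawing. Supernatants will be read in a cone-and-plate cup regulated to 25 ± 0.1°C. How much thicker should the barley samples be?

Most people would worry about temperature drift during the reading, but your regulated cup takes care of that. I'm more concerned that you are preserving samples with cold and then measuring something that depends on their physical state. Cold can take a component out of action even though it is all still in the tube. Chromatographers see this when greasy carotenoid pigments queue in a refrigerated tray: the signal dwindles by the hour, probably as they crystallise.

Your equivalent is the barley's β-glucan during shipping. It should thicken fresh digesta, but in pig samples a freeze and thaw can erase practically the whole difference from controls, probably because the chains aggregate. I suspect the same in chickens, so I can't give you a ratio. Your barley could even read like maize and be wrongly cleared of causing viscous digesta.

To guard against that false negative, measure two portions of every supernatant. Keep one unheated, and give the other 10 minutes at 80°C, tightly capped, before mixing and cooling to 25°C. Use the same shear rate throughout. Heat the maize samples too, because pig controls rise about twofold, and you mustn't credit such a rise to barley. A hidden effect should appear as a wider difference between diets after heating. If you can, also read a few samples before freezing, which would settle how much is lost and recovered in birds.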